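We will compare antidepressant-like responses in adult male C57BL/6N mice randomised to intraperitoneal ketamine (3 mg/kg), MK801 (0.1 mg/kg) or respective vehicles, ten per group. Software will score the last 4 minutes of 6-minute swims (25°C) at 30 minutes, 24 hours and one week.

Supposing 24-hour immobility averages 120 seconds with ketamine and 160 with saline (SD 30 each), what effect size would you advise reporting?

Between the injection and the immobility score, the first thing to consider is whether residual drug could simply make the mice move more. Ketamine's half-life in mice is well under an hour, so after 3 mg/kg essentially none remains at 24 hours. Acute stimulation could matter at 30 minutes, particularly for MK801, but is very unlikely to explain 40 seconds the next day.

If the same mice swim at each time, the first swim also carries forward as learned immobility. Saline mice share that history, so it would bias the difference only if ketamine changed what was learned. Memory impairment large enough to explain this gap is unlikely at such a low dose. At scoring, both groups lose the same first two minutes, and means of 120 and 160 sit well inside the 240-second window, so there is little compression.

I'd report 40 seconds less immobility with ketamine than saline, a 25% reduction, with a 95% confidence interval of about 12 to 68 seconds. Cohen's d is 40/30, or 1.33. With ten per group, give the corrected Hedges' g of 1.28, with an interval of roughly 0.3 to 2.2, and state whether this was the animals' second swim.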